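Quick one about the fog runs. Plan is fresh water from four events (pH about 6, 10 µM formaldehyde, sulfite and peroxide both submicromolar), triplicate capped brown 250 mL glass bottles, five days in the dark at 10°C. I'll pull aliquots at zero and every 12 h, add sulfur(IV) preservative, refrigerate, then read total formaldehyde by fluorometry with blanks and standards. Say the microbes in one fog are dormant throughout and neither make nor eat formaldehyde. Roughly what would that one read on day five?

With the biology switched off, I'm looking for anything in the bottle or the handling that could move formaldehyde by a micromolar or more.

I'd start with the headspace, which grows and gets exchanged at every sampling. Formaldehyde is volatile, but in water it is almost entirely hydrated to methanediol. At 10°C, equal volumes of air and water would put only roughly one part in 100,000 in the air, so ten openings lose essentially nothing. Nor does the hydrate stick appreciably to glass.

Next I wonder about the preservative, since sulfur(IV) converts formaldehyde to hydroxymethanesulfonate, which an assay for free formaldehyde would miss. But a total formaldehyde method releases that adduct before detection, and standards given the same preservative cover recovery and dilution. The fog's own sulfite could bind less than 1 µM, which would still be counted in the total.

Could something else make or destroy it? Submicromolar peroxide is too scarce and reacts too slowly to remove much, and cold, dark storage prevents photochemistry and keeps production from other organics slow. Bare phenolic or urea-formaldehyde caps could leach some, but I'd expect little from cold, upright bottles, especially with inert liners.

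So I'd expect that fog to read about 10 µM on day five, essentially its time-zero value, with a flat series within assay scatter of roughly a few percent.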